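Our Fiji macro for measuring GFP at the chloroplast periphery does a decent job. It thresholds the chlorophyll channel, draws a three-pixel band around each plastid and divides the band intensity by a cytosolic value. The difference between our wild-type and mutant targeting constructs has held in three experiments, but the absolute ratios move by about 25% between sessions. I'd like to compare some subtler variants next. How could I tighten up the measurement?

I'd normalize each variant to the wild-type construct imaged in the same session, with the mutant included as a second reference. Your difference already replicates, and a 25% shift between sessions is unsurprising. Then tighten these, in order:

- Subtract background from both measurements before dividing. Use untransformed cells to estimate detector offset and chlorophyll bleed-through, since small errors matter when the cytosol is dim. Measure the same band in those cells, because green autofluorescence can form a rim of its own.
- Stabilize the band. Thresholds can move the edge as chlorophyll brightness changes, so place it at each plastid's half-maximum intensity and define the width in microns. Measure equatorial sections and exclude edges where plastids touch.
- Improve the denominator. Thin cytosol is easily averaged with vacuole, so co-express free mCherry to define it. Dividing your GFP ratio by the equivalent mCherry ratio also corrects for cytosol inside the band.
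- Fix the acquisition settings and time after transformation, avoid saturation, and compare cells with similar expression, because targeting can saturate.

Start by rerunning your three existing datasets with background subtraction, then with the band shifted one pixel each way. Whichever changes the session spread most deserves attention first. If neither does, plot the ratio against expression level.

For the variants, analyze log ratios with session as a block and independent transformations as replicates. Your existing variation in the wild-type to mutant difference will indicate how many you need.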